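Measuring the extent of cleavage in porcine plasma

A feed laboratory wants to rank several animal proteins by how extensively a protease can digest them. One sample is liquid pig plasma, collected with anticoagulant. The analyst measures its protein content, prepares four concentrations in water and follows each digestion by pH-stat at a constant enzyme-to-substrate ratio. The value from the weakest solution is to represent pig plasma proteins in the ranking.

That value may underrate the proteins, because their accompanying solutes remain however much water is added. In citrated bovine plasma, such solutes can cost about a third of Alcalase hydrolysis even in dilute mixtures. Other materials need their own check.

Dialyse a portion cold against distilled water (cutoff about 14 kDa), renewing the water until its conductivity stays near 1 µS/cm. Redetermine protein and dose the enzyme accordingly. Digest dialysed and untreated portions at both concentration extremes. If dialysis raises hydrolysis, use the dialysed values to rank the proteins themselves.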